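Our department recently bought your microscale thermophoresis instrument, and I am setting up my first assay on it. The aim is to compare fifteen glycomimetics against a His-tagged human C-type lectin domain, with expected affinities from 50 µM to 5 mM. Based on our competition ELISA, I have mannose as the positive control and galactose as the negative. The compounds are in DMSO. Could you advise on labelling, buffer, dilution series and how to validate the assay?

Label with RED-tris-NTA, using 50 nM protein and 25 nM dye final, in 20 mM HEPES pH 7.4, 150 mM NaCl, 5 mM CaCl2 and 0.05% Tween 20. Binding needs calcium, so avoid phosphate and chelators. If the dye binds poorly, use amine labelling with mannose present.

Prepare sixteen twofold dilutions from 20 mM, solubility permitting, with constant DMSO (5% requires 400 mM stocks). Report curves that don't saturate as lower limits on Kd.

Validate with triplicate mannose titrations from 200 mM, with and without DMSO, expecting millimolar affinity. Matched galactose reveals viscosity artefacts, though it may bind weakly, or possibly at a separate site that your competition ELISA cannot see. If its curve starts to saturate, don't subtract it, and try another control sugar. Check compounds against labelled His peptide for fluorescence artefacts, and confirm hits by mannose competition. Reserve EDTA controls for covalently labelled protein, since EDTA strips the dye's nickel.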